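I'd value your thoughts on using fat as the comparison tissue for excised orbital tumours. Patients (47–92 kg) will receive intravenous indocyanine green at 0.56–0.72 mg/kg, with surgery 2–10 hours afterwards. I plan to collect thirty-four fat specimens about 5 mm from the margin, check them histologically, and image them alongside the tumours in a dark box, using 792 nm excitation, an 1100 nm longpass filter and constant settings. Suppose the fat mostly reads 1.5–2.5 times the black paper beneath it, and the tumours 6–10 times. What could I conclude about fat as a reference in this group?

I'll follow the dye first. It binds plasma proteins and is cleared into bile with a half-life of minutes, so little circulates by two hours. Leaky tumour tissue retains some, whereas protein-bound dye has little access to normal fat. Could tumour leakage or the 2–10 hour interval make fat unreliable? Diffusion over 5 mm should be slight, and histology checks for infiltration. Fat would need to roughly triple from its typical reading to reach the dimmest tumours, whereas your range already includes variation in dose and timing.

After excision, washout stops and I'm following light. The filter passes only the dye's emission tail, but does so for both tissues. Some of fat's excess over black paper could be autofluorescence or scattered light leaking through, so I wouldn't call it dye uptake. That hardly harms a reference, and the paper cancels when I divide tumour by fat in the same image.

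I'd conclude that histologically clear fat is a low, reasonably consistent ex vivo reference at these doses and times. Tumours are typically about four times brighter, with your ranges implying roughly 2.4–6.7 times. I'd report paired ratios and inspect the few brighter fat specimens, leaving performance inside the orbit as a separate question.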